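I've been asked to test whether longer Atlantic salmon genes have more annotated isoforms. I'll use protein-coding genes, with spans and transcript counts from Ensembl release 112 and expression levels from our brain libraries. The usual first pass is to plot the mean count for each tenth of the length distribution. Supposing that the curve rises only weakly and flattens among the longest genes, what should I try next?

I could swap length for exon number, but I'd still be predicting a number that an automated process chose to record. When such a process has an upper limit, cases beyond it become indistinguishable. A rising relationship then bends towards horizontal, whichever predictor goes on the other axis.

This annotation has no gene with more than ten transcripts. That is probably a cap, although I can't confirm it from the counts. If long genes reach it most often, their means will probably be held down most, and I might report that isoform number levels off with length when only the listing does.

So my next move is to tabulate the unfiltered annotation, verify the endpoint, and recode ten as "ten or more". I'll plot the fraction of those genes in each length class separately. If the ceiling contributes to the flattening, that fraction should climb with length.

Any means will leave out the ceiling genes in every class. I mustn't expect that to restore the slope, since it pulls the means down further and describes only the remaining genes. To compare long with short genes, I'll use a permutation Wilcoxon test within expression strata, first without the tens and then with them sharing the top rank. If the answer changes, I'll write that it rests on genes whose counts I can't pin down.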